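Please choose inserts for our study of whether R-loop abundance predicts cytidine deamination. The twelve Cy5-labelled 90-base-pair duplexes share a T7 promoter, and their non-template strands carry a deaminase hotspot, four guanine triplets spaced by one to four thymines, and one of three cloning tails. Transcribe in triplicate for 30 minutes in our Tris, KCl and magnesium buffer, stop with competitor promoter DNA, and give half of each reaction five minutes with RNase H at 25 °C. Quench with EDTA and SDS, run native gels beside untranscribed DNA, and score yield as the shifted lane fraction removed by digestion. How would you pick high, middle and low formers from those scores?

My score counts an R-loop only if RNase H removes its shift within five minutes at 25 °C. That is a short, cool digestion, and if enzyme or time runs short, the amount removed reflects digestion rate as much as starting abundance. The richest samples could then level off and look like middle formers.

The sequences could make this worse. Four guanine triplets in potassium can fold into a quadruplex on the displaced strand, generally most stably with the shortest thymine loops. The transcript carries the same triplets and might join that strand in a mixed quadruplex, which RNase H would not readily cleave. Either structure could keep DNA shifted after digestion, though results on such resistance differ between labs. I don't know how much would persist, but the bias would follow loop length, so my best formers might score lowest. The tails could alter this too, if any contains cytosines that compete for the guanines.

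Other worries seem smaller. The shared promoter and length should make nucleotide consumption similar, and competitor DNA should suppress new rounds of transcription during digestion. SDS removes shifts caused by bound polymerase, lane fractions correct for loading, and untranscribed DNA reveals pre-existing structures. None of those, however, explains a band that appears with transcription and survives RNase H. Such a band could still expose the hotspot, giving me a supposed low former that deaminates heavily.

I won't choose from the five-minute scores alone. I'll first digest all twelve for 5, 20 and 60 minutes at 37 °C with excess RNase H, beside matched enzyme-free incubations, and score the triplicates where removal plateaus. Any insert retaining a substantial transcription-dependent shift will be set aside as unresolved. From the rest, I'll take the top two, the two nearest the middle and the bottom two, provided the groups differ by more than replicate scatter. My low formers must have little shifted material before digestion.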